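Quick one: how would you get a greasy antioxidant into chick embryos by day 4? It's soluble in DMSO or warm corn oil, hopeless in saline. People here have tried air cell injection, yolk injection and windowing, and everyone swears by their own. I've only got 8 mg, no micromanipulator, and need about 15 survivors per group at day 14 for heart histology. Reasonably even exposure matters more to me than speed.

I'd inject into the yolk before incubation, using a small volume of DMSO. It needs no micromanipulator, and a greasy compound has days to partition into yolk lipid, giving gradual exposure as the heart develops. Mixing won't be perfect, but corn oil tends to float as a droplet, making uptake more variable.

1. Set 30 eggs per group, including a vehicle group, plus ten uninjected. That gives you 15 survivors even if half are infertile or die.

2. Budget the compound first. At 1 mg/kg, a 60 g egg needs 60 µg, so one group uses 1.8 mg. Allowing for a pilot and waste, you have about 6 mg, or 200 µg per egg for a single treated group.

3. Make stocks for 10 µl per egg, which is 6 mg/ml at 1 mg/kg. Freeze single-use aliquots in the dark, since antioxidants degrade in solution.

4. Rest the eggs on their sides for a few hours, wipe with 70% ethanol and drill the blunt end. Using a Hamilton syringe with a roughly 26 gauge needle, go horizontally about 25 to 30 mm into the yolk centre, beneath the embryo. Inject slowly and pause before withdrawing.

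5. Seal with wax and incubate at 37.5°C and about 55% humidity, with turning. Candle on days 4, 7 and 10.

Practise with dye in a few shop eggs, then boil and halve them to check placement. Next, pilot ten vehicle eggs and five at your top dose. If you can assay the compound, measure it in a few embryos, as early uptake from yolk can be low.

Air cell dosing with 5 to 10 µl DMSO on day 3 or 4 is my fallback if survival is poor or you need to spare the earliest stages. It lets you dose only live eggs, saving compound, but greasy material can stay on the membrane. With that route, seal each egg, lay it on its side at once and incubate it that way, as even a few minutes upright may kill embryos floating just beneath the DMSO. Windowing is worthwhile only if you need precise staging or imaging, as it costs survivors.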